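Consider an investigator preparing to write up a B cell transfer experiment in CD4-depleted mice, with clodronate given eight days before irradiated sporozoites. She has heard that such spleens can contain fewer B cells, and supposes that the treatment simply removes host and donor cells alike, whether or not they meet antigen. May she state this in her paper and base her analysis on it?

She may propose it, but she may not state it as fact. In this system, treated spleens contain substantially fewer B cells four days after immunization, and plasmablasts alone among the donor subsets are depleted beyond that level. Indiscriminate loss would fit this pattern. So would a failure to recruit cells after immunization, in which case adjusting for pool size could erase a true defect.

Because the observation itself varies by laboratory, her first task is to bead-count and report total lymphocytes and B cells against empty-liposome controls. If these are lower, she should calculate 100 × subset count ÷ total B cells for each spleen, together with each subset's share of donor cells.

She can then test her assumption in three or four unimmunized recipients per treatment, kept to the same timetable and given enough donor cells to count accurately. If clodronate spares their donor numbers, she should rely on absolute counts. If donor frequencies among B cells are alike, she should build on the normalized values and describe the smaller pool without assigning a cause.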